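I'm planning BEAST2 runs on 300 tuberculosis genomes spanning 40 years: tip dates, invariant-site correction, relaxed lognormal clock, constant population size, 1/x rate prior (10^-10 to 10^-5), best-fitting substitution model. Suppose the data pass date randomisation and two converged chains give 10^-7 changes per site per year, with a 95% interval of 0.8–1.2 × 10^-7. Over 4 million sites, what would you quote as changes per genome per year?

The direct conversion is 10^-7 multiplied by 4 million sites, or 0.4 changes per genome per year, with the interval scaling to 0.32–0.48. Because you corrected for invariant sites, the full 4 million is the right multiplier.

What could undo that is if the priors were supplying the rate, since tuberculosis evolves slowly and two chains can agree perfectly well on a prior-driven answer. For that to happen, the sampling dates would have to carry little information. I would then expect a broad posterior, or one pressed against a bound, and similar estimates after shuffling the dates. Yet your 1/x prior spreads its weight evenly over five orders of magnitude, while the posterior covers only a factor of 1.5, far from either limit. The data also pass date randomisation, which uses the same priors, so those priors alone are not producing this result.

Could the constant population size be pulling it? A tree prior influences node ages and can shift the rate somewhat, but it has most leverage when temporal signal is weak. Here, 40 years allows roughly 16 changes along a lineage, and you have 300 dated genomes informing that accumulation. I see no reason to expect a shift large enough to alter the conclusion.

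The straightforward reading holds. I would quote 0.4 changes per genome per year (95% credible interval 0.32–0.48), or about one change every two and a half years.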